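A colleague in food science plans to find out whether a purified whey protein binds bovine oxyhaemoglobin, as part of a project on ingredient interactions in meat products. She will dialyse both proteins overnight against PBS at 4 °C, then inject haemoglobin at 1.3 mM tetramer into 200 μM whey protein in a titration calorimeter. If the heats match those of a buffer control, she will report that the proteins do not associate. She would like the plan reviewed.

The plan cannot support a negative conclusion as written. At these concentrations, human oxyhaemoglobin and one version of the receptor HpuA can lose their ability to bind during overnight dialysis without reductant, and refrigeration does not prevent it. Whether bovine haemoglobin and a whey protein do likewise is unknown, but a flat trace could reflect her preparation. Even in the human case the vulnerable component is unidentified, so any precaution must cover both proteins.

I recommend the following revision.

1. Establish whether the whey protein depends on disulphide bonds, as the major ones do. A reductant could break them.
2. If it does, replace dialysis with gel filtration of both proteins into plain PBS. Promptly titrate 600–800 μM whey protein into 20–40 μM haemoglobin, and subtract a run of whey protein into buffer. Check solubility beforehand, since it can limit how much of the curve is reached.
3. If it tolerates reductant, keep the planned concentrations and dialyse both overnight at 4 °C in excess PBS with 1 mM β-mercaptoethanol. This advice reflects working experience and has no recorded controlled comparison behind it.
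4. For dialysed samples, inject haemoglobin at 25 °C and subtract an identical titration into dialysate, which accounts for tetramers dissociating as they are diluted.

If she runs the original plan and sees nothing, she should divide fresh samples of both proteins and, provided they tolerate it, dialyse one pair with reductant and one without. Each pair gets the same titration and its own blank. Clearly better binding with reductant means keeping it and redoing earlier negatives, though it does not reveal which protein suffered. Equal or better binding without it means plain buffer is suitable.

Two flat traces would settle nothing, because calorimetry misses some interactions. In that event she should examine undialysed proteins by pull-down or NMR before writing her report.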